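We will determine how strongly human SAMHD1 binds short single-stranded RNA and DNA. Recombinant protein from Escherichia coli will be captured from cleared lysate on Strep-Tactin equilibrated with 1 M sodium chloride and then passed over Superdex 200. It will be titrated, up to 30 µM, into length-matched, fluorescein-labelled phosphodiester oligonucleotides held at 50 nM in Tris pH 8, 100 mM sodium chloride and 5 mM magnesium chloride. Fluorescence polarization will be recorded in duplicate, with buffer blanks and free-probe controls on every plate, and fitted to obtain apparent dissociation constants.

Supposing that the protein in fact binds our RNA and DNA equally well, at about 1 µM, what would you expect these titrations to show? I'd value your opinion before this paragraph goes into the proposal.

Let's imagine that we wrongly conclude that RNA binds more weakly, despite perfect blanks and free-probe wells. Neither control contains protein, so neither sees anything that arrives with it. The obvious candidate is a bacterial nuclease. Magnesium is present, the backbones are unprotected, and a clipped fluorescent fragment tumbles much like unbound probe. Because any contaminant rises with the titration, we would see a depressed plateau or a downturn at high protein, probably worse for RNA.

How much would it take? To move the midpoint substantially, it must destroy a sizeable share of the probe at around 1 µM protein before we read the plate. A trace invisible on a protein gel could do that over a long incubation, so the concern is fair. However, Strep-Tactin capture is highly selective, high salt discourages nucleases from travelling on nucleic acid, and gel filtration removes small RNases. Binding should also equilibrate within minutes. With prompt reading, I would expect any damage to be modest and to appear first in the highest wells.

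Copurifying bacterial nucleic acid could also escape those controls and weaken apparent binding by occupying sites. It would need to block about half the protein to give a twofold shift, which is unlikely after high-salt capture and would be evident in the A260/A280 ratio.

So we should expect two similar saturating curves, with midpoints near 1 µM. The 50 nM probe causes negligible depletion, and 30 µM protein gives about 97% occupancy for simple binding. Plateau heights may differ because the dye moves differently on each probe, so we fit them separately. The paragraph can go in as planned. I would add the incubation time, a 1 M salt wash stated explicitly, and a later plate reading with a denaturing gel of the highest wells to confirm that the probes stay intact.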